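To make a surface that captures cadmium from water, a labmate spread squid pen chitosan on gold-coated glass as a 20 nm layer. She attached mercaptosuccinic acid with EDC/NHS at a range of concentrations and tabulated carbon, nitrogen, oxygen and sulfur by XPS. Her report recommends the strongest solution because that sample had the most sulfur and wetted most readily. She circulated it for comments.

The table omits the element that matters most to this decision, which is gold. Concentrated thiol seems able to lift a thin adsorbed chitosan layer and bond to the metal beneath, so her preferred sample may have the least polymer. Easy wetting offers no reassurance, as contact angles can keep dropping while a film deteriorates.

She should restore Au 4f to the quantification and compare dry thicknesses against a slide exposed only to buffer. More gold combined with less thickness is grounds for rejection even without a 162 eV thiolate component, which is a late sign. Any sample that does have that component also fails. Because the evidence for displacement is indirect, she should check that her complete mixtures were near pH 6.5, as acidity could strip the layer too.

For the samples that pass, loading is compared as sulfur percentage multiplied by the 164 eV share of S 2p. The report should recommend the weakest solution reaching the plateau, backed by a control without EDC/NHS and a prolonged soak in the intended water.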